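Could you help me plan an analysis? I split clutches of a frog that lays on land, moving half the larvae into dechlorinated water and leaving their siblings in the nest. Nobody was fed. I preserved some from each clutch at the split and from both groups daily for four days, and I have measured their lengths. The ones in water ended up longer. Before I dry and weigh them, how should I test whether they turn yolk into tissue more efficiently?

Look inside both groups before anything goes in the oven. Within two days, larvae in clean-looking water can fill their guts and pass feces while their nest siblings are still packed with yolk. Swallowed microbes or debris could add mass that you would credit to yolk.

Photograph each belly under a dissecting microscope, opening any that are opaque. Give separate scores for yolk, foreign material and feces, with the nest larvae as your reference.

Use only ages before foreign material appears for your yolk claims. For each clutch and treatment, divide dry tissue gained since the split by dry yolk lost, keeping gut contents out of both weights. You cannot rescue later samples by emptying their guts, because any food already built into tissue stays there.

Then see whether the length advantage precedes ingestion. If it only follows, report greater growth in water, with yolk use and incidental feeding as possible causes. Evidence for such feeding is qualitative and limited to one species, so let your own specimens show whether it occurred.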